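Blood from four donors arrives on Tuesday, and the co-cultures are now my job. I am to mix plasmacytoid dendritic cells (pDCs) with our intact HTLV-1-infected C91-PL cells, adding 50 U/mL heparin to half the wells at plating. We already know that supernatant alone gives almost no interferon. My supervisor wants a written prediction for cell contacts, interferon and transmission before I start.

My first impulse is to write that all three fall, because heparin mimics the heparan sulfate that HTLV-1 attaches to. But that assumes exposed virions. Ours sit in a surface matrix that is already intact when heparin arrives. They are probably shielded, and a long, charged polymer could fasten that matrix to a pDC.

I will therefore predict more contacts, more interferon and no detectable change in transmission. Support is slim and the bridging is unproven, so I will promise no fold change and add a titration.

I will plate 20,000 cells of each type and compare within donors. At 4–5 hours, imaging flow cytometry will give me conjugates divided by the sum of conjugates and both kinds of single cell. Parallel wells will give interferon at 20–24 hours. Transmission gets its own reporter T-cell assay.

The envelope's receptor-binding domain will show whether I can detect inhibition. I also need a soluble TLR7 agonist with and without heparin. If that response holds steady while pairing and co-culture interferon climb, I will favor adhesion as the explanation.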